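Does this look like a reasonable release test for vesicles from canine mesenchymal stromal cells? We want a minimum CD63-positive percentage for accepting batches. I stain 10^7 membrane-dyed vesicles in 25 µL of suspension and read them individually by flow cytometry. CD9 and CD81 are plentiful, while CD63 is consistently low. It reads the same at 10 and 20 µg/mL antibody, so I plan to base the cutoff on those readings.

Hold off, because a plateau at one volume doesn't establish complete labeling. A small reaction can depress CD63 positivity roughly fourfold, spare CD9 and CD81, and barely respond to twice the antibody. Split one batch between 25 and 100 µL at identical antibody concentration, and repeat both with a quarter of the vesicles. Do this for every marker, with isotypes at each dose. Set your cutoff where neither diluting the vesicles nor adding antibody increases the percentage positive. The effect is known from one melanoma line, so this check will tell you whether your canine material behaves similarly.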